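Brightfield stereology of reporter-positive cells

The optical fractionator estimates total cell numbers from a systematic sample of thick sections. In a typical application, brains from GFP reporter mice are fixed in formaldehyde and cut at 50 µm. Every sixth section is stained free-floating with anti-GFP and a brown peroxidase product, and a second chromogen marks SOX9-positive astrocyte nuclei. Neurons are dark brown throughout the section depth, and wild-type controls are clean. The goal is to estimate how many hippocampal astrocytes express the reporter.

The usual approach is to accept the stain and start counting, but unbiased sampling cannot recover cells that the antibody missed. In aldehyde-fixed brain, astrocytes that express GFP may stain weakly even where neurons stain intensely. The likely explanation is that fixation masks epitopes, and thin, dimmer cells disappear first. Clean controls and full penetration do not reveal this loss.

Test detection on adjacent series before beginning stereology. Leave one unheated. Immerse the other in 0.1 M Tris (pH 8.0) with 50 mM glycine for 15 minutes at 80°C, then cool, rinse and block. Carry wild-type sections through both treatments, and keep antibody concentrations, development times and illumination equal.

In each series, divide the double-labeled cells by all SOX9-positive cells. A higher fraction after heating, with blank controls and intact morphology and marker staining, means that the final estimate should come from heated material. An unchanged fraction means that heating can be skipped. The effect is sparsely documented and its size is unknown, so no correction factor can replace this check.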